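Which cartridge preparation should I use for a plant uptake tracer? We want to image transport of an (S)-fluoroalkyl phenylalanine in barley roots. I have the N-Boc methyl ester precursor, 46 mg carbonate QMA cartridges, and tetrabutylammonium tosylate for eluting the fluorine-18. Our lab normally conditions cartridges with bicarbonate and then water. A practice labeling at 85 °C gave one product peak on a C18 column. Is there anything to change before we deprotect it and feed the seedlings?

Best answer: Change the precursor first. Hot base can remove its alpha proton, so expect nearly racemic product from an N-Boc methyl ester. C18 will show both enantiomers as one peak. Tosylate barely helps: although it is not basic itself, it displaces basic anions from the resin.

1. Obtain the N-trityl tert-butyl ester, which can retain essentially all its enantiomeric excess (ee), even with hydroxide. An N-Boc tert-butyl ester should retain most. Bulk probably shields the proton, and trityl should acidify it less than Boc.
2. Rinse the cartridge with 2 mL of water only. Bicarbonate conditioning makes the eluate more basic.
3. Screen any other conditioning on spare cartridges without radioactivity. Pass through 4 mg of your tosylate salt in 0.5 mL of water, comparing pH before and after. If you switch to a nonbasic counterion, check labeling yield too.
4. Trap the fluoride, wash with 0.5 mL of anhydrous methanol, and elute with 4 mg of the salt in 0.5 mL of methanol.
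5. Evaporate for 5 minutes at 60 °C under reduced pressure and argon. Add precursor in 0.5 mL of anhydrous acetonitrile and try 5 minutes at 85 °C.
6. Confirm that chiral HPLC resolves a racemic standard. For both precursor and product, calculate ee = 100 × (S − R)/(S + R) from peak areas.
7. If the esters coelute, hydrolyze in 6 M HCl for 10 minutes at 120 °C, neutralize, and use a teicoplanin column. Treat a standard of known ee identically to reveal losses from hydrolysis.

The protection ranking rests on limited evidence from tyrosine derivatives that also differ in ring substitution and labeling conditions. Aqueous pH only suggests basicity in acetonitrile, and conditioning's effect on ee is unmeasured. Rely on your own chromatograms, and revisit protection before elution if ee drops sharply.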